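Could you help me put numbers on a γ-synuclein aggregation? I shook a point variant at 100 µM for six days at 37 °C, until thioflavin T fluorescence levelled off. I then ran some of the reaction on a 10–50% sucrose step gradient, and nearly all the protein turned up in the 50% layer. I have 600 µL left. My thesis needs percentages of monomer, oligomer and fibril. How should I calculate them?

That layer can hold dense oligomers alongside fibrils, so calling it fibril may inflate your yield. In plain buffer, those oligomers resist pelleting.

Resuspend your remaining reaction without sonicating, save an aliquot, and spin the rest without sucrose at 100,000g for 30 minutes. Divide the supernatant concentration by the aliquot's to get s. Immediately run the supernatant on your gradient at 113,000g for 4 hours. Let m be the share of recovered protein running where fresh monomer does.

Report 100(1 − s)% fibril, 100sm% monomer and 100s(1 − m)% oligomer.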